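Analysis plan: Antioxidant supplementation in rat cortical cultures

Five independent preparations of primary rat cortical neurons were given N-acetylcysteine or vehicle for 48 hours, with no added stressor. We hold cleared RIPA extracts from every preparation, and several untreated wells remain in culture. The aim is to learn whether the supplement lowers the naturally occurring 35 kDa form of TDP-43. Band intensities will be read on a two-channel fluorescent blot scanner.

Detection of the baseline fragment governs everything else, so the first step is to obtain Abcam ab57105. The familiar alternative, Proteintech 10782-2-AP, is raised against a region shared with the fragment, but in unstressed cells it may show only the intact protein. Using it by default could turn a greater than twofold decrease into an apparent null result.

The second step is a pilot on the remaining wells. The recommendation traces to a single laboratory, others have had mixed outcomes, and performance in rat neurons cannot be assumed. We will run the same extract against each antibody and adopt one only if the fragment would still be quantifiable after dropping by more than half. A blank at 35 kDa will be treated first as a possible antibody failure. We will not count on extra exposure, which amplifies background as well.

The third step, as far as spare wells allow, is to establish what the band is. Knocking down TDP-43 should deplete it. If it is a caspase product, staurosporine should raise it and Q-VD-OPh should lower it.

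The fourth step is the main blot. Matched protein loads will pass through a 4–12% gel and onto PVDF by wet transfer. Unless the pilot favours otherwise, we will incubate overnight at 4°C in ab57105 diluted 1:1,000 and use a near-infrared anti-mouse secondary, reserving the second channel for a loading control.

The fifth step is imaging. We expect the fragment to become visible only when the 43 kDa band looks overexposed, so we will also save a lower-intensity image. Each measurement will use raw data without saturation in that band or spill from its neighbour.

The last step is to subtract local background and scale three ratios to vehicle: intact protein to loading control, fragment to loading control, and fragment to intact protein. A fall in both fragment ratios will support a loss of soluble fragment, leaving open whether it is made more slowly, removed faster or aggregated.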